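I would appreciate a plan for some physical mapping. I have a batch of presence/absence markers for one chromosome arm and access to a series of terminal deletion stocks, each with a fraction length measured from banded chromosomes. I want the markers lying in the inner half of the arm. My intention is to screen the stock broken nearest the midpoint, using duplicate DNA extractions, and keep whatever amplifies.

True terminal deletions are nested, so anything kept by a heavily deleted chromosome must also be kept by every less deleted one. That gives you a check your present plan lacks. A stock can carry a reattached distal fragment invisible to banding, and its markers would pass your screen in both extractions. One distal control marker would probably miss the fragment too.

First confirm the arm with euploid, nullisomic and telosomic DNA. Then run your midpoint stock with at least two independent stocks broken farther out, one of them only just beyond it. Keep a marker as proximal only when all are positive. Call it distal when the midpoint stock is negative and the others fit a nested pattern.

If the midpoint stock is positive but less deleted stocks are negative, place the marker from those other stocks. Retest a lone exception, and give a group sharing the same exception its own bin.

With enough markers, reorder the stocks to minimize nesting violations, since published fraction lengths are provisional. Check your final choices against an assembly or genetic map.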